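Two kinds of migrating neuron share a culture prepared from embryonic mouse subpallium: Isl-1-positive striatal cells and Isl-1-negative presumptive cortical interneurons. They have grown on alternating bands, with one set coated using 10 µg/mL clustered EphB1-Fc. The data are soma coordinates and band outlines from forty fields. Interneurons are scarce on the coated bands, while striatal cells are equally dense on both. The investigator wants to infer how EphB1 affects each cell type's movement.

A quick reading would declare the striatal cells insensitive, wrongly assuming that enough protein for repulsion is enough for every response.

Consider how the positions arise. Cells land at random and then migrate, so their final density reflects where they spend time. A repelled cell need only turn at a border. A cell that responds by stopping accumulates only if signaling is strong enough to check its movement. Below that level, it can detect the cue and keep going. An even distribution thus fits both indifference and underdosing, and the procedure follows from separating them.

1. Raise the dose about fivefold. Run 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG beside 10 µg/mL with 30 µg/mL antibody.
2. Since extra protein could itself alter the surface, prepare Fc-only controls matching each condition in molarity and antibody.
3. Keep everything else equal. Coat for 30 minutes at 37°C, overlay laminin and poly-L-lysine, seed about 750 cells/mm², and fix after two days.
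4. Since opposite responses cancel when pooled, count each population's somata separately.
5. Since larger areas catch more cells, calculate D_on = N_on/A_on and D_off = N_off/A_off, where N is the count and A is the area. Then P = D_on/(D_on + D_off), and equal densities give 0.5.
6. Select the dose that resolves avoidance below 0.5 and accumulation above it while leaving controls neutral.
7. Since detection can occur without stopping, examine any uniform population for Src phosphorylated at tyrosine 418. A difference on and off the bands is grounds for trying more protein.
8. Since attraction and adhesion also raise P, test motility by time-lapse imaging or explant outgrowth scored by cell type.

This reasoning does not supply a threshold, and stopping need not always demand more protein. Support for the recipe is limited, so test intermediate concentrations at a fixed antibody ratio if the threshold matters.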